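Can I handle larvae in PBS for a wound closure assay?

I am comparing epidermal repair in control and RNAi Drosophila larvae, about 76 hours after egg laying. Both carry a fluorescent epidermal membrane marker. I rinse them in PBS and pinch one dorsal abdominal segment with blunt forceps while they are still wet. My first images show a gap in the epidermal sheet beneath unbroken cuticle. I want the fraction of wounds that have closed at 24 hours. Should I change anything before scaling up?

Best answer: Your PBS handling is fine. Aqueous media cause trouble when a needle goes through the body wall of a larva this age. The body is pressurized, so gut and fat body regularly escape through the hole, which is why such punctures are made under mineral oil. Your pinch leaves the cuticle unbroken. The organs have no opening to pass through, and you can run the ordinary assay.

1. Collect both genotypes from timed egg lays, and rear them at the same density and temperature.
2. Rinse off the food in PBS. Work in small batches so that nobody's larvae sit submerged for long.
3. Immobilize the animals briefly by your usual method, with equal exposure for both genotypes.
4. Pinch the same dorsal segment each time, keeping the forceps, grip and duration consistent. Alternate between genotypes so that changes in your technique affect both.
5. Check each animal under fluorescence to confirm that there is an epidermal gap. Remove any whose cuticle you accidentally tore, since that is a different injury.
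6. Image a subset of each genotype immediately to check that the starting wounds are similar in size.
7. Return the larvae to fresh, moist food, along with unpinched controls that received the same rinse and immobilization.
8. At 24 hours, count survivors and image the pinched segment. With the genotype labels hidden, score a wound as closed only if a continuous sheet of cells covers the site.
9. Repeat with independent egg collections, and report the closed fraction for each, together with deaths and exclusions.

Give most of your attention to making the pinches consistent. Larger gaps take longer to close, so gripping one genotype harder could look like a repair defect. The unpinched controls will show whether the RNAi disrupts the epidermis even without injury.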